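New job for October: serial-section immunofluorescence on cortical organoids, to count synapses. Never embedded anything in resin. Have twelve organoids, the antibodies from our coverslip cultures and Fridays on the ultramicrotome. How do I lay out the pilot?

I'd run this as array tomography in LR White, using four organoids and saving eight. Fix in 4% PFA, trim to 1 mm pieces from the healthy outer zone, dehydrate in ethanol, and cure for 24 hours at 50 to 55°C. Use full, capped gelatin capsules, since oxygen prevents curing. Embed mouse cortex alongside as a positive control.

- Spend two Fridays learning to cut 70 to 100 nm ribbons onto subbed coverslips. Contact cement on the block's leading and trailing sides holds them together.
- On the third, test antibodies on both tissues, since many that work in culture fail in resin. Start with synapsin, PSD-95 and MAP2, plus a no-primary control. Failure can be specific to one clone, so try others before changing the protocol or concluding that synapses are scarce.
- On the fourth, cut 30 sections per organoid for counting.

Count apposed puncta in MAP2-rich neuropil, avoiding rosettes.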